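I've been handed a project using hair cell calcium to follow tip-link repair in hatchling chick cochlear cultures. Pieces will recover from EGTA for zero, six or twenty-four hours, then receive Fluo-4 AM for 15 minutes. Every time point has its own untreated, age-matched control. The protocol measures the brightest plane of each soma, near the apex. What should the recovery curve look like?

Decline in culture is the first thing anyone would query, but the age-matched controls cover it. What bothers me is treating the brightest signal as though all of it could respond. A fixed contribution compresses the range of any readout. Plant pathologists see this when persistent leaf curling keeps a severity score high although a resistance gene has greatly reduced virus and yellowing.

My fixed contribution would be the apical puncta, apparently dye sequestered in organelles, which stay lit after links break even with short, cool loading. I'd expect a flattish curve starting near control, and might wrongly infer that the links never broke or mended at once.

I need the cytosol in the lower half of the cell. I'll take complete stacks, check lengthwise profiles at each time point, and measure from halfway down to just inside the base, avoiding puncta. In 0.5 mM calcium, time zero should be near half of control, leaving room to see whatever recovery follows.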